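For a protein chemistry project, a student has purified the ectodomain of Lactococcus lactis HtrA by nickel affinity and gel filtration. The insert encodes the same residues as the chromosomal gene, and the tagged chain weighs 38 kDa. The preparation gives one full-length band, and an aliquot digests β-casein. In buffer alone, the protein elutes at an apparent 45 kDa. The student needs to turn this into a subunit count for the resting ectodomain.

Most people would start by dividing apparent mass by chain mass, and here that is correct. The calculation follows from how the column works.

Small particles enter more of the pore space and emerge later. The accessible fraction is K = (Ve − V0)/(Vt − V0), where Ve is the elution volume, V0 the void volume and Vt the bed volume. For globular standards, K falls roughly linearly with the logarithm of mass. A compact particle of n chains therefore appears at about n times the chain mass.

That count belongs to whichever protein was loaded. It can mislead when the catalytic serine has been replaced by alanine, because the variant may assemble differently, and removing its ligands cannot exclude an effect of the substitution. This insert encodes the natural residues, and its product is intact and active. The student already has the right molecule and can proceed as usual.

1. Plot K against log mass for the standards, and confirm that the sample lies within the calibrated range.
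2. Calculate 45/38, which is about 1.2.
3. Compare the candidates. A compact dimer would appear near 76 kDa and a trimer near 114 kDa. A modest excess over 38 kDa is reasonable for one flexible chain.
4. Check the range over which the answer holds, using loads of 10, 50 and 200 µM and buffers from about pH 6 to 9. Earlier elution at higher loads suggests self-association, and acid dissociates some HtrAs.
5. Use multi-angle light scattering if any ratio becomes ambiguous, because it measures mass without assuming a shape.

The present data support a monomer under the conditions used, which is plausible for a Gram-positive ectodomain. The report should specify soluble, substrate-free protein, since membrane anchoring or substrate binding may promote assembly.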